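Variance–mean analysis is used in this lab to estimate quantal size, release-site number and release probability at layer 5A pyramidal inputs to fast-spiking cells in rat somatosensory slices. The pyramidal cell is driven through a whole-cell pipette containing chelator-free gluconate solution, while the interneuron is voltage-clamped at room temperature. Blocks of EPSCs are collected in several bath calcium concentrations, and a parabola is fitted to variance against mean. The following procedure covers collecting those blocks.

1. Write down when each cell was opened. The fit assumes constant release probability within a block, but dialysing this presynaptic cell appears to raise it even without chelator. Responses nearly double over 20–30 minutes. Starting immediately would inflate the variance and confuse time with the effect of calcium.

2. Begin the project with 50-minute recordings at fixed calcium, evoking two spikes every 7–10 seconds. Repeat these whenever the age, connection, temperature or internal changes. Stability elsewhere is no guide, as the matching layer 2/3 connection holds steady under the same conditions.

3. Plot five-sweep means relative to the final ten minutes to see when growth ends. Compare each pair's early and late failure fractions and paired-pulse ratios (mean EPSC2/mean EPSC1). A fall in both suggests rising release. Look especially at unreliable connections, because reliable ones have few failures to lose.

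4. Find the source by exchanging one cell at a time, since postsynaptic changes can also shift those measures. Retain the interneuron for at least 45 minutes, then patch another connected pyramidal cell. Separately, retain the pyramidal cell and patch another interneuron. Expect only the new pyramidal cell to restart growth, which makes spermine in the interneuron an unlikely remedy. Confirm this yourself, because the evidence is sparse. Loss of a mobile calcium buffer is plausible but unproven.

5. Allow 30 minutes after presynaptic break-in, then collect 50–100 sweeps and verify that they have no trend before changing calcium. This step does most to protect the fit.

6. Let responses settle in each solution, and finish by returning to the starting calcium to check stability. Exclude recordings whose access resistance shifts by more than 15%, because that changes the measured currents.

7. Label fitted release probabilities as plateau values, and match dialysis times between groups. Give early amplitudes, failures and ratios separately, and check whether group differences appear there too. The intact synapse probably releases less readily than the plateau fit implies.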